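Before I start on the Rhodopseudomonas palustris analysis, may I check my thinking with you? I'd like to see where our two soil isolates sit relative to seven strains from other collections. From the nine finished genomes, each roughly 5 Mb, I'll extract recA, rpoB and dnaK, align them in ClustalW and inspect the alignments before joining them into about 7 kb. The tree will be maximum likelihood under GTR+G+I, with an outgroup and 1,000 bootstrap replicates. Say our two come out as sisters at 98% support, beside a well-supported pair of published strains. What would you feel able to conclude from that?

About 7 kb represents only 0.14% or so of each genome, so the question is whether these three genes reflect the strains' wider history. Bootstrap support measures consistency among the sampled sites and cannot exclude a misleading history at one locus, particularly rpoB, which supplies more than half the alignment.

To overturn the result, recombination would have to bring a substantial shared segment into both isolates and outweigh the remaining signal. That is possible, but these are conserved, largely vertically inherited genes, and strains assigned to R. palustris are generally diverse enough to provide hundreds of variable sites across this length. Marker choice is much more likely to disturb short, weakly supported branches than a pairing at 98%. Checking that no single-gene tree strongly contradicts the pairing is a quick safeguard.

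It is reasonable to conclude that the two soil isolates are each other's closest relatives among the nine strains sampled, and that the published pair is their nearest neighbouring group, provided the node joining the two pairs is also well supported. The analysis suits that purpose. It does not establish that the isolates are the same strain or species, or that they share particular traits. If species identity matters, average nucleotide identity from the finished genomes, with a boundary of roughly 95 to 96%, will address it directly.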